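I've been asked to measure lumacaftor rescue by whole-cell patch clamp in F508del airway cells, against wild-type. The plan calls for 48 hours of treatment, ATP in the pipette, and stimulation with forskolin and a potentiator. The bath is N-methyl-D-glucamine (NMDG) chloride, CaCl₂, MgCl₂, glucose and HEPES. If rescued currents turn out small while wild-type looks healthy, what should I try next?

This bath has been pared down to isolate one signal. Paring down can remove something that the process relies on, and the shortage then looks like a defect in the cells. Controls needn't suffer equally, either. Filamentous microbes can run out of amino acids in apparently good broth, and one species shifts its metabolism sharply while another barely responds.

My two groups could differ in that way, and I'd blame the corrector. In Ussing chambers, leaving out phosphate costs lumacaftor-rescued F508del-CFTR roughly 60 to 75% of its current, with no detectable cost to wild-type. The benefit needs apical sodium, probably for phosphate uptake. My bath has neither. I can only suspect the same in a patched cell, whose contents exchange with the pipette.

So before raising the drug dose, I'll replace NMDG chloride with NaCl and compare baths with and without 1.24 mM K₂HPO₄ plus 2.4 mM KH₂PO₄, holding potassium, chloride and pH equal. I'll count only CFTRinh-172-sensitive current, since phosphate transport can carry its own. If corrected cells gain and wild-type cells don't, I'll remeasure every group, vehicle included, with sodium and phosphate present.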